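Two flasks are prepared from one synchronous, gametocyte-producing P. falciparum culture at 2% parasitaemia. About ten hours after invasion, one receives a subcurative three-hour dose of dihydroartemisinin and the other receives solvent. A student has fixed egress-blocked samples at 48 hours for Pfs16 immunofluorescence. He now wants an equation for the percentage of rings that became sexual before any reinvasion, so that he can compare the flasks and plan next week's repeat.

The stain is being read in the very cycle in which rings met the drug. Here Pfs16 positivity can rise without detectably more gametocytes.

Let c be the fraction of parasites that stain and develop sexually, and x the fraction that stain without doing so. Immunofluorescence measures c + x. Since treatment may change x, subtracting the solvent value cannot isolate the change in c. Evidence about x is scant, so he needs a second observable that requires development.

Call the pulse day 0, and let P be a flask's day-1 parasitaemia before rupture. If N-acetylglucosamine is added after washout, no new generation contributes. The day-4 Giemsa gametocytaemia G, counting only definite D-shaped or elongated cells, is then P × c × s, where s is the share of converters that survive and mature on time.

Thus 100 × G/P estimates percentage conversion when s is near one. Later smears test for delay, and an early gexp02 reporter helps separate out death. He should report G too, and regard a rise confined to Pfs16 as unconfirmed.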